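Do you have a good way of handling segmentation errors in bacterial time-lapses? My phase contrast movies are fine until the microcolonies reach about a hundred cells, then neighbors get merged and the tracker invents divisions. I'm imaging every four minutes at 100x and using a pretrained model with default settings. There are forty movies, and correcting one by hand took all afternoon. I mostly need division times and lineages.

I'd fix the segmentation by fine-tuning a bacteria-specific model on your own crowded frames, then retrack all forty movies. The false divisions are probably merged cells separating again, so better masks should remove most of them.

1. Inspect the raw frames where errors begin. If you can see the boundaries, the model is the problem. If cells are stacking into a second layer or drifting out of focus, end the analysis there, because retraining won't recover them.

2. Try Omnipose's bacterial phase contrast model on a few difficult frames, since it handles packed rods well. Check that your cell width in pixels resembles the training data, and try a stricter mask threshold. DeLTA is a good alternative if you want segmentation and lineage tracking together.

3. If merges persist, correct 10 to 20 crowded crops from different movies, labeling every cell in each, and fine-tune on those. Keep two movies out of training, and use your hand-corrected movie as one of them.

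4. Correct stage drift, then constrain the tracker to forbid merges and allow only two daughters, whose combined area is within about 20% of the mother's. Four minutes is usually adequate, though fast growth pushes edge cells a long way between frames.

5. Flag suspicious events automatically, including area jumps above about 30%, daughters lasting fewer than three frames, and cycles shorter than half the median. Review only those, earliest first, since early mistakes affect the most descendants.

6. Score the result on division times and mother-daughter assignments in the held-out movies before running the batch.

If the late frames remain unreliable, stop at about 64 to 100 cells. That still gives six generations and a few thousand divisions across forty single-founder colonies. Only include cells born well before the cutoff, or treat unfinished cycles as censored, because otherwise you favor fast dividers.

For future movies, image every two minutes, and use a mother machine if you need much longer lineages.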